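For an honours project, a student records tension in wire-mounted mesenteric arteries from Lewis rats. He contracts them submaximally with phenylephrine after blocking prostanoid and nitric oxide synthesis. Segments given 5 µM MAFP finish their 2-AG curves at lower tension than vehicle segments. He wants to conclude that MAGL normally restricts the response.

**1. Does his conclusion follow?**

It does not yet follow. Above roughly 30 nM, MAFP itself can relax these vessels, imitating potentiation.

**2. Which treatments should he substitute?**

He should apply 30 nM MAFP or 300 nM JZL184 for 40 minutes, seeking enhancement with each. Their covalent action accumulates, so low concentrations suffice.

**3. Which control comes first?**

Because the cutoffs are uncertain, he should compare inhibitor alone against vehicle in contracted segments throughout a curve's duration. Any extra loss of tone calls for less inhibitor, since additional phenylephrine leaves the confound in place.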